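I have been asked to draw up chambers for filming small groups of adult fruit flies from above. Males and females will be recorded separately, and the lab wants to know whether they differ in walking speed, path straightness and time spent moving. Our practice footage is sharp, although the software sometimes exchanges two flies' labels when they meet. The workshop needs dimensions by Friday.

The usual fix is a lower lid, but flies that can still walk may already walk differently. Dropping from 3 mm to 2 mm shifts female locomotion nearly half again as much as male locomotion, probably because females are larger. I'll specify 3 mm inside for both, since 2.5 mm is untested. Exchanged labels barely affect single-sex video averages, so each video becomes one observation, and I'll hand-correct a few to confirm. I'll also report edge and centre separately, because pooling hides effects. Evidence covers only one strain, so unusually large flies would need a two-height pilot.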